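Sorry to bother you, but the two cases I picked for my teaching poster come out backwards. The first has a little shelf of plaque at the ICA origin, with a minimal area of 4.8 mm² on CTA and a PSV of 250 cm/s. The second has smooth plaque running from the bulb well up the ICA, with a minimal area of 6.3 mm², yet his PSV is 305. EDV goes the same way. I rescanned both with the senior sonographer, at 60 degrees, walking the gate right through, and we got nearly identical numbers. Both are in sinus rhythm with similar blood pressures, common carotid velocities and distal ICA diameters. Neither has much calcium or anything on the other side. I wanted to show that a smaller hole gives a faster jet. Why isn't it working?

The likeliest reason is plaque length. In carotid stenoses of 50% or more, lesions longer than about 7 mm tend to give faster jets as length increases at the same area, although friction would suggest the opposite. This may not hold everywhere, so measure the whole narrowing on both CTAs, in the view where it looks longest, and see whether length divided by area ranks them as PSV does.

Your second patient may also have more ICA flow, which similar common carotid velocities don't exclude, since that vessel varies in size and also feeds the ECA. Check the circle of Willis on both CTAs. An ICA supplying both anterior cerebral arteries or a fetal posterior cerebral artery carries more, while good collaterals let it carry less. Comparing volume flow in the distal ICAs, well beyond the turbulence, is the most direct test.

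Next, the shelf may deflect the jet away from the vessel axis. A true angle of 66 degrees entered as 60 reads almost 20% low, enough to explain your gap, and would repeat on rescanning. Try another window, aligning the cursor with the colour jet.

The areas may also be closer than they look. They correspond to diameters of 2.5 and 2.8 mm, less than a CTA pixel apart, so remeasure on thin slices perpendicular to the lumen.

For the poster, choose plaques of similar length and shape with clearly different severity, or plot a dozen cases against both area and length divided by area to see which fits better. This pair, labelled with lengths, would make a good panel on why velocity alone can misrank stenoses.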